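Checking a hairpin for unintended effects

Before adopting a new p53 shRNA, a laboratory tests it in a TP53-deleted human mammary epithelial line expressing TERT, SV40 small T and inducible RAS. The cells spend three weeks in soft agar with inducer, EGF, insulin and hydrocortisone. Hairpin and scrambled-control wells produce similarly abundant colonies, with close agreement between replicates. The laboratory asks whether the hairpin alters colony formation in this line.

The line has no TP53 gene, so abundant control colonies are expected. In mammary cells with working p53, continuous EGF, insulin and hydrocortisone can raise control growth enough to hide a knockdown effect. Omitting them for the first three days in agar, with RAS on, can then expose it. These cells have no p53 restraint for the supplements to conceal, so that step is unnecessary. Compare the counts as usual, give the difference with its confidence interval, and report no detectable effect of the hairpin under these conditions.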